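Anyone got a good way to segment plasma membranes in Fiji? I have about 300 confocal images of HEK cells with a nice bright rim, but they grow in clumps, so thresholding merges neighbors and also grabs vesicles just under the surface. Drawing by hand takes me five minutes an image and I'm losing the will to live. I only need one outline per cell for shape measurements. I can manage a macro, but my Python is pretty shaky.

I'd use Cellpose, which handles touching cells with bright rims well and has a graphical interface, so you needn't write any Python. Open a typical image, select the membrane channel and run the default model, entering the cell diameter in pixels if your version asks for it. Check five to ten images, including your worst clumps. If it makes consistent mistakes, correct those outlines in the interface and train on them. You can then process the folder with one terminal command, or call it from a macro through the BIOP Cellpose wrapper in Fiji.

If you'd rather stay entirely in Fiji, install MorphoLibJ through the IJPB-plugins update site and use Morphological Segmentation. It floods outward from the dark interiors until neighbors meet at the bright rim, which avoids the merging you get with thresholding. First suppress vesicles with a median filter of radius 2 to 3 pixels, then apply a Gaussian blur with a sigma of 1 to 2. Choose Border Image and start with a tolerance around 10 for 8-bit data, raising it if cells split and lowering it if they merge. For batching, record the equivalent steps, which are Extended Minima, Connected Components Labeling and Marker-controlled Watershed. If you have a nuclear stain, the nuclei make even better seeds.

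Either route gives you a label image with one region per cell. Remove cells touching the image edge, filter out debris and background regions by size, and run MorphoLibJ's Analyze Regions for area, perimeter, circularity and elongation, checking that the pixel calibration has survived. Use single slices at a consistent height, because projections smear the boundaries, and keep smoothing identical across conditions, because perimeter is sensitive to it.

Have the macro save an outline overlay for every image so you can flip through and fix only the failures. The cells you've already drawn by hand make a ready check on accuracy.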